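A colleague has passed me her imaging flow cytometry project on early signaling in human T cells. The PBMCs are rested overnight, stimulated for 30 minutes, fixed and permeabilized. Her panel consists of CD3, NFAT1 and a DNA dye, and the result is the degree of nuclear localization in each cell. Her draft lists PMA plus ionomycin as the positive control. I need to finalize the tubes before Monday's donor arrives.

Does a stimulation this short really need ionomycin? It wouldn't if I were staining IκBα or phospho-p65. There, 50 nM PMA moves essentially all T and B cells in half an hour, because protein kinase C feeds into IκB kinase. Assuming that both drugs are necessary would make me underestimate that response.

This panel measures NFAT1, however. NFAT enters the nucleus after calcineurin dephosphorylates it, and calcineurin depends on a rise in calcium. Ionomycin provides that rise and PMA does not. Her conventional control is right, and I'll keep it.

1. I'll suspend the rested cells in warm medium containing calcium, avoiding any carryover of EDTA that would limit influx.
2. I'll prepare a solvent-matched vehicle tube and a tube with 50 nM PMA plus 1 µM ionomycin. A third will get cyclosporin A before the same stimulus, to check that the movement depends on calcineurin.
3. I'll incubate for 30 minutes at 37°C and add fixative directly, since NFAT can return to the cytoplasm once the stimulus is washed away.
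4. I'll permeabilize as validated for her NFAT1 antibody, block, stain and add the DNA dye. Single-stained samples will provide compensation.
5. I'll select focused, single CD3-positive cells and calculate the similarity between each cell's NFAT1 and nuclear images.
6. I'll compare those scores with the donor's vehicle sample and look through the images to make sure that high scores really show nuclear staining.

I expect mostly cytoplasmic NFAT1 with vehicle, a clear move into the nucleus with stimulation, and much less movement with cyclosporin A. T cells have only a thin rim of cytoplasm, so I'll check the separation on spare cells before Monday. If the control is weak, the ionomycin stock and the calcium in the medium are the first things to examine.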